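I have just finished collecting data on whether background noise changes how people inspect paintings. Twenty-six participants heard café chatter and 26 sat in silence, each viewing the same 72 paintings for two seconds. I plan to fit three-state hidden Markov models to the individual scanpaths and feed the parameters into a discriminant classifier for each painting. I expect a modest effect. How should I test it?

Plan to run the whole analysis many times. Model fitting starts from a random guess, and with so few fixations, the seed can move overall accuracy by a few points. That may be your entire effect. Averaging 72 paintings need not remove the variation, and a permutation test cannot detect it because the fits stay frozen.

1. Record at least ten seeds before seeing results. Fit every scanpath afresh under each, always with three consistently ordered states.

2. Reduce the parameters to their first principal component, since 52 scanpaths support few features. Let nested cross-validation decide on any more.

3. Cross-validate each painting within each seed. Derive scaling, components and classifier from the training participants, scaling chatter and silence together.

4. Reassign sound labels among participants about 2,000 times, carrying each person's label across all paintings, and rerun step 3. Expect an average near 50%. If it is much higher, stop and look for leakage, which extra features worsen.

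5. Give every seed a row showing mean accuracy, median accuracy, empirical chance and p. Never promote the best row. Medians may fluctuate less, but test them against shuffled medians, since skew can lift their chance level.

6. If you need one p-value, average across paintings and seeds, sharing the shuffles between seeds. Count the b of B shuffled averages at least as high as yours, and calculate (1 + b)/(1 + B). This pooling is sensible, though untested. Keep adding seeds until their standard deviation divided by the square root of their number is small compared with your lead over chance.

If the rows disagree on significance, write that the result is fragile. If they agree, the computation is stable, but replication still takes new data. Multiple restarts may help, and your software may be steadier than others, so judge both by comparing seeds. Finally, analyse fixation counts and durations, because chatter could affect gaze even if classification is poor.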